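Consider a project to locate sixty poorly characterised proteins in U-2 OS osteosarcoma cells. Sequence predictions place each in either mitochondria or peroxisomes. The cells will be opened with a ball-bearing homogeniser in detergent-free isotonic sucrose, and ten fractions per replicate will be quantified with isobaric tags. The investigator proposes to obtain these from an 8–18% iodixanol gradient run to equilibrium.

The whole project rests on one pair of organelles, and that pair runs close on this gradient. The gradient workflow resolves more overall, and distinguishes the two in later principal components, but in these cells finely stepped differential centrifugation separates them better. It also takes about a third of the fractionation time.

Remove unbroken cells at 200 × g, then collect nine successively harder pellets, the last at 120,000 × g. The supernatant is the tenth fraction. Mixed pellets are acceptable, since assignments come from patterns across fractions. Measure each replicate in a single multiplex and scale each protein's values to total one.

Laboratories do not all find the same thing. With mouse liver, pelleting followed by denser iodixanol gives good separation. A pilot should therefore be blotted for both organelles and for endoplasmic reticulum, lysosomes and endosomes, the last of which can follow the peroxisomal pattern. Commit to pelleting when both target profiles are reproducibly distinct from all the others. Failing that, pilot the denser gradient after pelleting.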